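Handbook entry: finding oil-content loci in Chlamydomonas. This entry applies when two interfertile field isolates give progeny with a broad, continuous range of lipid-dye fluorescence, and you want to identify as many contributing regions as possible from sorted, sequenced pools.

1. Cross the isolates and germinate the zygotes, but postpone sorting. Linked alleles that raise and lower oil can still mask each other.
2. Intermate the progeny randomly for two more sexual cycles, because crossovers expose and resolve such loci.
3. Keep these populations large and unselected to preserve alleles.
4. Sort both 5% tails and sequence them. Sacrifice repeat sorts before any sexual cycle, since they mainly reinforce signals already exposed.
5. Compare reproducible peaks against a single-cycle population. This practice comes from yeast, where results differ among labs, and it may not transfer.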